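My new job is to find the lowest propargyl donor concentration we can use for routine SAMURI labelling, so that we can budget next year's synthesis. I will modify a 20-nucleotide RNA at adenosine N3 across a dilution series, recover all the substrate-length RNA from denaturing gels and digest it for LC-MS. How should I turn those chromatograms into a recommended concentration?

The obvious move is to plot the m/z 306.12 area against donor concentration. But that ion misses the gel-purified product, so I could end up ordering extra donor for reactions that already work. I need m/z 296.13. The RNA starts at +38 Da and is +28 Da after purification, most likely from ring opening and loss of formyl. Absorbance at 260 nm won't rescue me, because the product elutes with guanosine.

I'll confirm the change on undigested RNA, comparing a crude one-hour aliquot and a purified one with unmodified material. It isn't settled whether handling or mere waiting is responsible, so I'll keep both identical across the series and watch for leftover +38 or +56 Da.

Then I'll plot the 296.13 area, normalised to an unmodified nucleoside such as cytidine. The lighter RNA still clicks, and I'll verify mine with biotin azide, using unclicked product as the gel reference. I will budget for the lowest concentration that reaches the plateau and gives a clear click shift.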